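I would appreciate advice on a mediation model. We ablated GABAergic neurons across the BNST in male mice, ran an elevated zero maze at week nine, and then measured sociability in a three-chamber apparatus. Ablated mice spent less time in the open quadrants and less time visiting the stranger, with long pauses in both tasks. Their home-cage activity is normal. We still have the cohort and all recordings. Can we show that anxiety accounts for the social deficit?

Most people would regress sociability on group and maze score, then bootstrap the indirect effect. Here, seizures could lower both measures and mimic mediation. Chronic BNST ablation can produce epilepsy by week nine, and unfamiliar apparatus may trigger episodes despite normal activity at home.

Review the footage blind for nodding, clonus and falls, and check your death records. Then take the decisive step of repeating both tasks with synchronized video and EEG in both groups. Sample frontal and parietal screws against a cerebellar reference at 1 kHz, covering several home-cage days, each transfer and each test. Examine the pauses for spikes or large discharges followed by flattening, judged against baseline and controls.

Report seizure incidence, and fit your model with and without ictal and postictal periods, letting EEG recovery define their end. How much seizures distort such scores is unknown, so that comparison matters. A surviving association could still reflect chronic epilepsy, and short recordings can miss seizures. Until then, describe two effects of ablation with seizures as a possible shared cause.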